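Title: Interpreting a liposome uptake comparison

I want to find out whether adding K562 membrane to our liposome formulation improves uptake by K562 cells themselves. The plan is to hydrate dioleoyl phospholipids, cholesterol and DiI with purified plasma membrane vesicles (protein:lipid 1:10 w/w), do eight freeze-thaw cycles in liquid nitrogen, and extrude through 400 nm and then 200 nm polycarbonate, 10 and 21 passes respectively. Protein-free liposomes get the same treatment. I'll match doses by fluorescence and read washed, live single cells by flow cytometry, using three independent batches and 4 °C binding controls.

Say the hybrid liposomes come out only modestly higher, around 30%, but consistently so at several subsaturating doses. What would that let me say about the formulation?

You could say that adding K562 membrane modestly improves uptake of this formulation by K562 cells, by about 30% under the conditions tested. That assumes the gain holds across your three batches, which are your replicates, and remains after subtracting the 4 °C signal.

The design supports that reading. Both preparations go through the same processing, matching by fluorescence gives the cells equal amounts of label, and gating on live single cells keeps dead cells and clumps from inflating the signal. Subsaturating doses are where a difference in uptake efficiency should show, and seeing it at several makes a stray dosing error unlikely. The cold controls estimate surface binding, so an excess that appears on warming is reasonably read as internalization.

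You might wonder whether 31 passes through filters strip out the membrane protein and leave you with nearly plain liposomes. Track-etched polycarbonate binds little protein, and proteins embedded in a fluid dioleoyl bilayer generally travel through with it, although some aggregated material may stay behind. More to the point, any loss would make the two preparations more alike and tend to shrink the difference. That could complicate a negative result, but it would not explain away a consistent gain. Extrusion is also part of your recipe, so the particles that emerge are the ones you want to evaluate.

Report the hybrid-to-control ratio of background-corrected fluorescence for each batch and dose, with its uncertainty, and describe 1:10 as the input protein:lipid ratio. The claim concerns the added membrane as a whole, including its lipids and proteins, and a preference for K562 over other cells would be a separate experiment. For the question you asked, the membrane gives a small, reproducible improvement.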